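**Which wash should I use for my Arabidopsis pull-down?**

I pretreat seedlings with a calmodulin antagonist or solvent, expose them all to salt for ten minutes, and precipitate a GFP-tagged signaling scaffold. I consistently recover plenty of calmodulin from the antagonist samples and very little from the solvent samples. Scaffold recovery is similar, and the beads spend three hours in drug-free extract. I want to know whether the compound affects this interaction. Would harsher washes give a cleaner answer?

Find out what salt alone does before changing your washes. If it dismantles the complex and your compound prevents that, you would get exactly these bands. Harsher washing could destroy the difference you need.

This can happen in mammalian cells. EGF quickly strips calmodulin from KSR1, whereas cells given CGS9343B keep roughly their resting amount, with no increase before stimulation. Such differences can outlast hours on beads, so don't assume that your extract has evened everything out. That precedent is limited to one antagonist in an overexpressing line, and you will need to test your plants as follows.

1. Compare 1 mM calcium with 1 mM EGTA throughout extraction and washing, using unstressed seedlings. If chelation abolishes binding, keep calcium present.
2. Harvest drug-free seedlings after 0, 1, 5 and 10 minutes of salt. See whether binding rises or falls, and pick a time when it has settled, extending the series if necessary.
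3. Run solvent and antagonist, each with salt and mock treatment, in at least three independent experiments. This matters most, because your present samples cannot distinguish prevented release from higher starting binding.
4. Divide calmodulin by precipitated scaffold and scale mock-treated solvent samples to 1. Subtract mock from salt within each pretreatment. About −1 with solvent and 0 with antagonist, with matching mock values, indicates fully blocked release. If salt builds the complex, this explanation does not apply.
5. Check viability, input protein levels and resting binding of another partner. Check an early salt response too, because seedlings that fail to sense salt could also retain the complex.
6. Measure scaffold location and downstream activity by imaging or fractionation. More complex can accompany less signaling.

Even a clear result would not show that the compound directly stabilizes the pair. Try a structurally unrelated antagonist and native scaffold expression before generalizing.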